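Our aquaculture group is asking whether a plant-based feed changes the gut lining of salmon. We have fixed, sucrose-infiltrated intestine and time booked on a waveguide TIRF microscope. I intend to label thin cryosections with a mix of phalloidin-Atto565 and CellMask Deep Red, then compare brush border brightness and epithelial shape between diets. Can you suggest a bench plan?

Replace the mix with two separate stains on consecutive sections, each on its own chip. Together, these reagents leave intense specks of actin label on the waveguide, right where excitation is strongest, and could inflate your brightness values. The Atto647N conjugate has the same trouble with CellMask.

Clear the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C. For each fish, incubate one chip in phalloidin (about 1:100) and its partner in CellMask (1:2,000), using PBS for 15 minutes at room temperature. Wash twice for 5 minutes in separate dishes. Add Sytox Green (1:500, 10 minutes) to both so you can match folds by their nuclei, then wash twice and mount.

Expect the membrane chip to glow where dye has bound its surface. Send light through the waveguide until that glow plateaus, then record epithelial shape. Take brush border intensities from the phalloidin chip after checking that the neighboring bare surface is clean.

Support for the speckling is only qualitative, so consider co-staining a spare section and comparing it at identical settings.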